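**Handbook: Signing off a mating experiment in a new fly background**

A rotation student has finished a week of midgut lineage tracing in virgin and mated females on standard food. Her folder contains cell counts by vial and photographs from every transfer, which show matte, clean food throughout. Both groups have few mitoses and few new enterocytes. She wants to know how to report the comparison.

Most people would begin by calculating the mated/virgin ratio, and here that is right. The ratio misleads when microbial slime develops in virgin vials and drives up renewal in the controls. Her food stayed clean and her virgins have quiet guts, so extra preservative is unnecessary.

1. **Average the counts within each vial.** Flies housed together share an environment, which makes the vial the replicate.
2. **Divide the mated mean by the virgin mean and give a confidence interval.** Include both means so that readers can see the low baseline.
3. **Confirm mating from observations or progeny records.** Unmated females in the mated group would dilute a response.
4. **Check the sampling time and compare with a strain known to respond.** When both groups are low, the remaining question is whether the assay could have detected an increase.
5. **Report no appreciable effect only if these checks pass and the interval excludes a meaningful change.** A wide interval calls for more replicate vials, which can use the same food.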